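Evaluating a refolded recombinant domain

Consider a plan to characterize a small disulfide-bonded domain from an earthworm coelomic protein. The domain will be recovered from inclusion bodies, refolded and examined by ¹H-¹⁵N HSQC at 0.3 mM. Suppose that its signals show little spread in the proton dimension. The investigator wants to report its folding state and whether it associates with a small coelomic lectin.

A quick verdict of "disordered" could discard a usable protein. Refolded TGM-D1, from a parasitic nematode, gives similarly clustered signals but displays many dispersed peaks at 20 μM in 10 mM CHAPS. For other domains, this is the first thing to try. Dilute to 20 μM, raise CHAPS stepwise to 10 mM, and check the new spectrum for dispersion. A negative binding result in detergent is inconclusive, so observe labeled lectin without CHAPS, adding 1.2 equivalents of unlabeled domain and measuring intensities and shifts. Reserve new constructs or refolding screens for domains that remain clustered.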